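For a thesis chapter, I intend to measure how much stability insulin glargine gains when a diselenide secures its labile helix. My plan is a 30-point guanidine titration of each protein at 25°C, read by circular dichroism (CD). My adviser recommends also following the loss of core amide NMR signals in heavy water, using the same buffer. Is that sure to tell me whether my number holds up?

Alone, the CD fit overpredicts this variant's core protection, implying about fivefold slower exchange where the slowing is under 1.5-fold.

Consider how each number arises. CD reports helix content. Assuming two states converts that into an unfolding constant K, with ΔG = −RT ln K. A gain ΔΔG therefore lowers K by the factor exp(ΔΔG/RT).

An amide exchanges only while exposed. When reclosing is fast and openings are rare,

k ≈ k(intrinsic) × [K(global) + K(partial)].

Matched conditions cancel the intrinsic rate between proteins. If global opening dominates and the fit describes it,

k(parent)/k(variant) = exp(ΔΔG/RT).

A separately unfolding helix could spoil the right side, or partial openings could govern the left. Neither explanation is proven.

So yes, the comparison tests whether core protection supports your number. It cannot identify the cause of a mismatch or the more accurate estimate.

Run both methods on both proteins at one pH and temperature, in one buffer, with dimers minimized. Keep the CD gain if the equality holds within error. Otherwise, present it beside RT ln[k(parent)/k(variant)], claiming neither as global.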